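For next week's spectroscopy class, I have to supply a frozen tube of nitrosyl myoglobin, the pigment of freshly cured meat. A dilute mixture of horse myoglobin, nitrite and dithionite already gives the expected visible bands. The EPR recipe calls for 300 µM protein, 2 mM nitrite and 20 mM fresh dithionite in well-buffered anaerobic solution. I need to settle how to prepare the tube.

The natural first move is to mix everything, confirm conversion and freeze. That falls short when a heme sheds NO and only a few equivalents of reductant are available to restore it, in which case an excess of NO donor helps. Here I have over sixty equivalents of dithionite, far more than the nitrite can consume in making NO, and ferrous myoglobin holds NO very tightly. A donor would add nothing useful. I'll follow the recipe, check that the visible bands have settled in a short-path cell, and freeze anaerobically.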